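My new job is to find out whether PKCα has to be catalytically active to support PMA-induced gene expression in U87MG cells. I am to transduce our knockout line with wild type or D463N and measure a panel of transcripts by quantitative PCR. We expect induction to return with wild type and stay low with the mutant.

What would low induction tell me? D463N could be missing more than activity. In these cells it responds slowly to activation, while D463H, just as inactive, keeps pace with wild type, probably because it retains more ATP binding. I should expect D463H to mimic or exaggerate wild type's transcriptional effects and D463N to diverge, though a shortage of D463N protein could also produce that gap.

So I need four lines: vector, wild type and both mutants, with the proteins matched by blot near the parental level. Since labs disagree in their results, I'll check regulation myself, following dephosphorylation, degradation and partitioning in 1% Triton X-100 at 0, 4 and 24 hours of 500 nM PMA.

Induction with either mutant would make catalysis dispensable here, although an overshoot could mean a bypass through gain of function. Rescue by wild type alone would send me to ATP-binding measurements and then acute inhibition.

I'll order D463H today and lean on whichever mutant the cells regulate like wild type.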